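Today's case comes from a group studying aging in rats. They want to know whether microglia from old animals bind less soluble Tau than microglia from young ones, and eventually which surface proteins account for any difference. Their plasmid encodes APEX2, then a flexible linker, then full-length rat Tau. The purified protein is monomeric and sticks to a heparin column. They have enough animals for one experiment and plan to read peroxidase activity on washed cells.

Notice the order of the parts: the enzyme sits on Tau's N-terminus. A tag that large in that position can wipe out cell-surface binding while leaving the heparin-binding repeats untouched, so the column offers little reassurance. Old and young microglia could both read at background, and the group would conclude that age makes no difference.

The likely explanation is that the enzyme hides an N-terminal membrane-binding region. That mechanism is inferred, and the evidence covers a narrow set of conditions, so rat Tau needs its own check. Here is how I would proceed.

First, review what each end of the protein is known to bind, and build the C-terminal fusion as the expected working probe. Do not trust the linker to protect the existing one.

Second, purify both fusions and unfused APEX2.

Third, spare the animals and use a cell line. Give it all three proteins at matching concentrations, say 50, 100, 200 and 400 nM, in serum-free medium for 30 minutes at 4 °C. Wash with cold buffer.

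Fourth, immunoblot what remains alongside what you added. If you prefer the activity readout, divide by each preparation's specific activity, or a damaged enzyme will look like a ligand that cannot bind.

Fifth, subtract the free enzyme signal from each fusion's signal, dose by dose, and keep the orientation that gives a rising curve. If just one stays level, suspect its tag. If both do, try untagged Tau before blaming the cells.

Sixth, compare the microglia with the validated probe. To find its neighbors, label with biotin-phenol and peroxide and identify proteins enriched over free APEX2.

Finally, confirm candidates through co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and uptake after knockdown. Include a heparin competition too, because reliance on heparan sulfate varies among cell types.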